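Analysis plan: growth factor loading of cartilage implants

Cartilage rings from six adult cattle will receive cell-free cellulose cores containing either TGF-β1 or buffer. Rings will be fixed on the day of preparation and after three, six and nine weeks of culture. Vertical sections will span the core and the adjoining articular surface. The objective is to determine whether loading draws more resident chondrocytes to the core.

Eroding cartilage appears to release cells, so counts alone could favor deteriorating controls. A blinded reader will therefore record both core cell counts and surface erosion in every section, from 0 (smooth) to 3 (completely lost), against fresh rings. Using one summary per ring, we will compare groups at each time, unadjusted and at similar erosion. Fewer cells with smoother surfaces will suggest protection without excluding attraction. If grades barely overlap, attraction and release will be reported as inseparable. Because matching is unvalidated and findings differ between laboratories, we will check the relationship across our animals.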